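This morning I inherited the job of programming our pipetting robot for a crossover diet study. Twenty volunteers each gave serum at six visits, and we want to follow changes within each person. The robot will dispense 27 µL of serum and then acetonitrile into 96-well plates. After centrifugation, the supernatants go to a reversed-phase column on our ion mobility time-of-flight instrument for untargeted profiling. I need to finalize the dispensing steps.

Plates and ion mobility will not rescue metabolites left in the pellet, where protein binding may carry them. My first reagent must therefore be 3 µL of 10% formic acid, giving 1% in the serum. After mixing and an equal, brief hold for every well, I will dispense 120 µL of cold acetonitrile. Weaker acid underperforms, and dosing the collection plate is too late. I anticipate larger peaks in both modes and better precision mainly in positive. Support is thin, so five pooled wells each way will test that first.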